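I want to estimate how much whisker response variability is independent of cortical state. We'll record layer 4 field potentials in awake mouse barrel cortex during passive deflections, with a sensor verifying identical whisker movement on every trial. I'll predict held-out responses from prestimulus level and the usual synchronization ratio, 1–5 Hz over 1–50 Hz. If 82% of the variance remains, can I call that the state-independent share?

Best answer: Most people would first ask about an inconsistent stimulus, but your sensor covers that.

The trouble is that you are naming a remainder after measuring state with a definition made for other circumstances. A remainder contains everything the measurement missed, including part of the very thing it was meant to remove.

Your ratio comes from anesthetized recordings. In awake mice it leaves out useful information, probably because the differences between quiet and active waking reach about 20 Hz. Some state-dependent variance would land in your 82%, and you would overstate the independent share.

So no. The 1–5 Hz band understates predictability in this preparation, and changing the band alone may move nearly a tenth of the total variance into the explained share. Treat its edges as parameters in every recording. Keep 30% of trials aside, search lower edges starting at 1 Hz and upper edges from 5 to at least 40 Hz, and choose by five-fold cross-validation on the rest. Something near 1–27 Hz is typical. Compute the remainder on the trials you kept aside, and describe it as variance unexplained by level and that particular band.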